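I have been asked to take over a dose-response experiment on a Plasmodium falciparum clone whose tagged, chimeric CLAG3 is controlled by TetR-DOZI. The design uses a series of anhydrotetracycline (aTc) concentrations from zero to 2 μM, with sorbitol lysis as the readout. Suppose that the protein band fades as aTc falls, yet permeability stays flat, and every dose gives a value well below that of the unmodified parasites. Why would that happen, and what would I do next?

I know that this kind of line can be impaired even on aTc, and that losing about 90% of the protein can leave permeability detectably unchanged by nothing I measure in the lysis assay. Extra doses do not expose that deficit, because every point comes from the same clone. Only the parent shows it.

The reason is unsettled. Translation may be incompletely rescued, the chimera may work poorly, blasticidin S effects may linger, or the clone may be odd. The curve might be flat because the leftover protein suffices.

I will first confirm the gap using reciprocal inhibitor-free lysis half-times in three independent, stage-matched trials, including an aTc-treated parent. Then I will blot clone and parent with an antibody to native CLAG3 and try a second clone. I won't rely on extending the series, as limited evidence from one clone suggests that 4 μM is toxic and restores nothing. A knockout and a check of paralogue transcripts could follow.

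If the gap holds, I will report an impaired line with no detectable effect of depletion, without calling CLAG3 dispensable or naming a cause.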